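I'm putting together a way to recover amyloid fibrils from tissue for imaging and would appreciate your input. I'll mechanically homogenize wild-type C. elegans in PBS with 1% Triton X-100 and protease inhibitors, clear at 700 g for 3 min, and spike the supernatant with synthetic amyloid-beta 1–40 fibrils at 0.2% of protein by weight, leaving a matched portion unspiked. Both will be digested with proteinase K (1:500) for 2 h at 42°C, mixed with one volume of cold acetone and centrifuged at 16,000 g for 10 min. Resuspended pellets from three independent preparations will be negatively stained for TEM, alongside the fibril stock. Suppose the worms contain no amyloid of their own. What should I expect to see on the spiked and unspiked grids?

Let's put rough amounts on the board. For each milligram of worm protein we have 2 µg of fibrils and 2 µg of proteinase K. That is a mild digest for folded proteins and large complexes, especially if serine protease inhibitors remain active. Even 90% removal leaves 100 µg of background, fifty times our spike. We would need about 99.8% removal just to reach parity.

Do the other steps close that gap? The 700 g spin leaves ribosomes, glycogen, membrane remnants and small debris in suspension. Acetone at 50% removes much of the lipid and detergent, but precipitates surviving proteins and larger fragments, which then pellet with the fibrils. We have little selectivity for amyloid.

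That background also has shapes of its own. Solvent-aggregated fragments can form globules and short chains, and surviving complexes can look like rings, all on roughly the scale of amyloid oligomers or protofibrils. Making long, regular amyloid fibrils this quickly is much less likely, but lookalikes need only a tiny fraction of the residual material.

We should therefore expect both grids to be dominated by similar clumps and small particles, some potentially resembling amyloid intermediates. The unspiked grid will not be clean. The spiked grid may show occasional fibrils, often buried and hard to find, unlike the clear stock. To identify them we need amyloid-beta immunogold labelling, and for useful recovery we should add a selective step, such as sarkosyl washing with ultracentrifugation or fibril immunocapture.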